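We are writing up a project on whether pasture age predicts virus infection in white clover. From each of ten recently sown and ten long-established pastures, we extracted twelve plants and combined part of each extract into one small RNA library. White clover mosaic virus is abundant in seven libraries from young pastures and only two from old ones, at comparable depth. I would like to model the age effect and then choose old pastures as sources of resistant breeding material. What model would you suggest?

Use a binomial mixed model of individual infection, with age as a predictor and pasture as a random effect. You still have to measure its response variable, because your present pattern could reflect differences in small RNA production.

That production depends on the plants' silencing activity as well as the amount of virus. A pasture with nearly every plant infected can give an empty-looking library, and the abundant reads from young pastures set no detection limit for it. Coding it as zero could create an age effect and send you collecting infected clover as resistant stock.

1. Screen all twenty pools by RT-PCR, using primers checked against your contigs and both positive and negative controls.
2. Confirm products by sequencing, and re-extract surprising positives.
3. Test the twelve saved extracts from each amplifying pool, regardless of its library.
4. Calculate the infected fractions with binomial intervals, then fit the model.

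Long-standing infections might provoke weaker silencing, although that explanation is unproven. Check whether disagreements between the assays cluster in old pastures, and postpone choosing breeding material until you have the counts.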